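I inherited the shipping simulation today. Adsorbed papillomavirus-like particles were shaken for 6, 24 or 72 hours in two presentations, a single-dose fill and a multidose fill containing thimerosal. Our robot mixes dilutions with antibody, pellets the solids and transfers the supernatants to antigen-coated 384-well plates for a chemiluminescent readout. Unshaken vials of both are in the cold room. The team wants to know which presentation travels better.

Ordinarily I would let the software apply one single-dose calibration curve to the whole plate, but that assumes both fills give the same response. The robot will transfer thimerosal along with the unbound antibody. It can depress the upper plateau and change the steepness, possibly by harming the coat or the antibody. The software would interpret dimmer wells as extra antigen, and the multidose fill could win undeservedly.

I therefore need two calibrators on the plate map, each an unshaken 4 °C vial of exactly the formulation being tested, diluted just like its shaken partners. I will first fit them independently with four-parameter logistic curves. I have no evidence for how large the effect is in this format, and comparing those fits will show whether the shapes differ.

Each shaken sample then inherits both plateaus and the slope from its own calibrator, leaving only the midpoint concentration, EC50, free. After checking the residuals, I will report retention as 100 × calibrator EC50/shaken EC50. Those percentages are what I should compare between presentations.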